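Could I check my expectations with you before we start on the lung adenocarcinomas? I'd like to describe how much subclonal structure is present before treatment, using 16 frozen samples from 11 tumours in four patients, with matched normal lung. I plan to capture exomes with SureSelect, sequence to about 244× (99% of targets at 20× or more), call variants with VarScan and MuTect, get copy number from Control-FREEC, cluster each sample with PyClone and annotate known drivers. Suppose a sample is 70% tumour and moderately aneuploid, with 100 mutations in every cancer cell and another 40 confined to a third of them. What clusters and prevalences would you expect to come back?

PyClone works from mutant read fractions, which reflect purity and copy number as well as prevalence. In diploid regions, your clonal mutations should sit near 35%, or about 85 of 244 reads, and the subclonal ones near 12%, or about 28 reads. Sampling noise of two to three percentage points is small beside that gap.

Aneuploidy could imitate a subclone, since a clonal mutation on one of four copies reads at about 21%. However, your Control-FREEC calls should largely account for that. With no real subclone, you would see one dominant cluster and a few strays concentrated in miscalled segments, whereas 40 mutations agreeing across many chromosomes would be hard to fake. Filtering could also hide part of the subclone, because a VarScan frequency cutoff of 10% or more cuts into it. MuTect should detect these comfortably, so lower that cutoff if you require both callers.

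I would expect two main clusters: about 100 mutations at a prevalence near 1.0 and close to 40 near 0.33, perhaps with a few tiny clusters from copy-number ambiguity. That assumes you supply 0.7 as the tumour content. Left at 1.0, the prevalences would come back at roughly 0.70 and 0.23.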